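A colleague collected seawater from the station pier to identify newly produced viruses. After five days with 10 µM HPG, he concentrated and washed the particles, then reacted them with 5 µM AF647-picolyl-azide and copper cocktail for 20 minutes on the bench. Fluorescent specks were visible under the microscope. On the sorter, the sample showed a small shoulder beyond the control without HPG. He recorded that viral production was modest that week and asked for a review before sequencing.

Repeat the labeling on spare concentrate for six hours under argon, with the dye cut to 0.1 µM. Particles visible by microscopy can still disappear into cytometer noise, so the shoulder does not establish modest production. Twenty minutes may have left much HPG unreacted, and concentrated dye probably raised the background.

Deoxygenate every buffer and reagent by bubbling. Each fresh reaction of about 250 µL should also contain 25 mM sodium ascorbate, 25 mm aminoguanidine, 2.5 mM THPTA and 0.5 mM CuSO₄. Close the tube with little headspace and leave it in a drawer at room temperature. Treat the control identically. Afterward, wash on 100 kDa filters, stain with SYBR Gold, store at 4 °C and sort within 12 hours, letting that control define the gate.

Hours in copper may sound harmful, but keeping oxygen out maintains the catalyst and should curb oxidation. The DNA can still be amplified and sequenced, although genome integrity needs its own test. Some waters do label well quickly, so run a 30-minute pair too, and adopt it only if the positives resolve clearly.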